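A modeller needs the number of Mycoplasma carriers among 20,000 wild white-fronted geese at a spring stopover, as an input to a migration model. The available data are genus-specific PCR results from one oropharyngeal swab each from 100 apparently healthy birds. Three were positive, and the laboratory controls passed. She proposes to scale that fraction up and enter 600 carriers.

A positive result requires that a bird carries Mycoplasma, that the swab collects it, and that PCR detects it. Call these successive probabilities p, c and d. Ignoring false positives, the expected positive fraction is

f = p × c × d.

For a population of N, the estimate N × f approaches the true carrier count only when c and d are both near one. Laboratory controls address d alone.

Anatomy governs c. Geese, including healthy wild ones, harbour mycoplasmas mainly around the cloaca and reproductive tract. Throat sampling can make c at least tenfold smaller, so 600 could stand for many thousands.

It follows that she needs new samples from the cloaca. Rub a sterile synthetic swab gently around the lining 1–2 cm inside the vent, then run genus-specific 16S PCR with an internal amplification control. Calculate

detectable carriers = 20,000 × cloacal positives / birds tested cloacally,

and carry its confidence interval into the model.

The ratio between sites is too poorly established to rescale her existing count. Swabbing some birds at both sites, where allowed, will check its direction locally.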